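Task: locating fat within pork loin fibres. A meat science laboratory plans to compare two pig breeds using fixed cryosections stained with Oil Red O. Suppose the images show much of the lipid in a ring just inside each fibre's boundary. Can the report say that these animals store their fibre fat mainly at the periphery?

Possible problem: The ring may depend partly on the dye. In thigh muscle from lean, sedentary young men, Oil Red O gives the edge a larger share of lipid than BODIPY 493/503, which detects more droplets and measures content more repeatably. That is a reason to check in pigs.

Action: Stain neighbouring sections with BODIPY, image within a day, and compare the fraction of signal in the outer 5 µm between dyes, along with repeatability across serial sections. Leave peripheral storage out of the report if Oil Red O is its only support.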